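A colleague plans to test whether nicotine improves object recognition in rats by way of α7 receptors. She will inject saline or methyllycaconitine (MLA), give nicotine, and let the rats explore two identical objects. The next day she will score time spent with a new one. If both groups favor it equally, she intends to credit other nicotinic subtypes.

The plan needs evidence of blockade. In mice, 10 mg/kg MLA seems to occupy roughly one brain α7 receptor in six, despite its potency in vitro. That figure isn't established for rats, and MLA findings vary among laboratories, so she should compare vehicle, a known selective α7 agonist, and agonist plus MLA under her own conditions. She could also pick a blocker by measured brain occupancy. NS-6740, nearly saturating in mice at 10 mg/kg subcutaneously, is worth trying with the same control. Until a blocker passes, she should record a surviving nicotine benefit as inconclusive and keep α7 under consideration.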